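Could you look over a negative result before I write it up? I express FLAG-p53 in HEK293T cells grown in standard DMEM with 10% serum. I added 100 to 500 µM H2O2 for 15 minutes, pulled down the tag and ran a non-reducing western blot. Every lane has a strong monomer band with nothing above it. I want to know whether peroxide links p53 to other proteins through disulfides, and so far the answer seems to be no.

Repeat this with cells grown in low glucose first. Standard DMEM usually contains 25 mM glucose, in which an H2O2 bolus can leave almost no p53 complexes. After low-glucose culture, the signal can rival that from the thiol oxidant diamide. Glucose probably supplies NADPH for removing disulfides as they form, although this explanation is untested and the effect rests on limited blots.

1. Grow cells in DMEM with 5.6 mM glucose, 10% serum and 2 mM glutamine. Try both overnight and several days, since the adaptation time is unknown.
2. Add H2O2 in that same medium. Moving high-glucose cells into PBS just for treatment does not recover the signal.
3. Keep high-glucose dishes alongside, with untreated controls in both media and 200 µM diamide for 15 minutes as a positive control.
4. Block thiols with 100 mM N-ethylmaleimide in PBS for five minutes at 37°C, then lyse with 100 mM iodoacetamide.
5. Run each pull-down with and without reductant.

Look for discrete upper bands that collapse on reduction, and report the glucose concentration with your answer.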